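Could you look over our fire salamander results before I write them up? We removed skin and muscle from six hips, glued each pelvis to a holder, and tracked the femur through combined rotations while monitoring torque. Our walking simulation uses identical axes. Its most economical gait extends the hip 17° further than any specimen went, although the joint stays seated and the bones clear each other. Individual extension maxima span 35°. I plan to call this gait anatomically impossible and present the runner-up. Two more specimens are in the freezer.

Please keep the economical gait under consideration. Your excess is only half the spread among your own animals. Although stripping muscle frees a joint, a handful of stripped joints does not set a ceiling for living ones, and normal walking can go some 20° further. Here is how I would proceed.

First, make a table of each hip's limits and the other two angles at those limits. Ranges of equal width can begin and end in different places.

Second, examine the point density and final torques around the contested pose. A cautious stop records only how hard you pushed. Use the frozen specimens to try greater torques, excluding any run with tearing or slackening. Check also whether the glue joined bones that normally move separately.

Third, recalculate the excess in three dimensions, since Euler-angle differences distort distance. With simulated rotation matrix A, evaluate arccos((trace(AᵀB) − 1)/2) for all measured matrices B and take the smallest value.

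Fourth, withhold each hip in turn and measure how far it reaches beyond the remaining five. Compare your excess with those distances. Chance alone gives a new animal a one-in-seven probability of exceeding all six, and this exercise cannot detect undersampling common to them all.

Fifth, put your main effort into living bone poses, ideally from biplanar X-ray video. Compare both gaits throughout the stride, including how their rotations combine. This is the strongest way to choose between them.

Sixth, run the optimisation with measured and expanded limits, and publish both outcomes.

If the recalculated excess remains comparable to specimen variation, give its size and say that it does not exclude the gait, which awaits confirmation in vivo. Bone overlap, disarticulation or an excess far beyond plausible variation would justify rejection. Please don't treat 20° as a standard allowance, because support for it is slim and the cause is unknown.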